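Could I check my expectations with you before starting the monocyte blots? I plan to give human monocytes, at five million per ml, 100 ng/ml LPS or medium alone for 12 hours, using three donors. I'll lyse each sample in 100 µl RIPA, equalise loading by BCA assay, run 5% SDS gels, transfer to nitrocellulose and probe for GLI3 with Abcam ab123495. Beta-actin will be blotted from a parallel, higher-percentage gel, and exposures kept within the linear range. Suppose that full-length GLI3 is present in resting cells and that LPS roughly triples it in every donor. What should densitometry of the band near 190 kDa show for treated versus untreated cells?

Let's write down what we actually measure: treated band signal divided by untreated band signal, at equal total protein. Antibody affinity and detection efficiency multiply both numbers, so they cancel when each donor's pair shares a membrane. Incomplete transfer of a 190 kDa protein largely cancels too, provided it is even across the lanes.

A second protein recognised at the same size would not cancel, because it adds to both signals. If an unchanging contaminant supplied half the resting band, our threefold rise would read as twofold, and at a tenth we would get 2.8-fold. So it needs to be a substantial share to matter. GLI3 may be scarce in monocytes, which makes the question fair, but the contaminant would have to both bind the antibody and comigrate on a 5% gel, which resolves this region well. Nothing here points to such a protein. We would want a GLI3-depleted lysate or an antibody to another epitope before identifying an unknown band, but the possibility alone shouldn't move our prediction.

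Now let's ask what else differs between the tubes. LPS changes monocyte adhesion and protein synthesis, and BCA compares equal protein rather than equal cell numbers. If protein per cell rose by 20%, a tripling per cell would read as 2.5-fold. To erase the effect, total protein would itself have to triple, which is implausible in 12 hours. We should collect both attached and floating cells and wash away any serum, which BCA would count. The parallel actin blot will help reveal a loading mismatch, although it cannot check transfer on the GLI3 membrane.

We should therefore expect the band near 190 kDa to be roughly three times as intense in LPS-treated cells as in each donor's untreated cells, after background subtraction, with actin approximately level.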